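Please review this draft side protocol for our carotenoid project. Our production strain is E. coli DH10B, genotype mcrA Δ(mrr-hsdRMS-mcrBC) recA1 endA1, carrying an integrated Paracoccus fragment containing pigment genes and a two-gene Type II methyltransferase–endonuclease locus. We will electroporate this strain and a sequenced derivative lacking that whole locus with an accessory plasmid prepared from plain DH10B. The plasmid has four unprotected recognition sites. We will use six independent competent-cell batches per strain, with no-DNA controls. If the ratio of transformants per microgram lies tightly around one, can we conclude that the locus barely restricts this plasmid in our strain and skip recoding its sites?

The inference requires that restriction, if substantial, would lower the transformant yield. Electroporation delivers double-stranded DNA, the normal substrate of a Type II endonuclease, and a linearized plasmid rarely establishes in E. coli. Prior methylation could hide restriction, but the donor lacks the Paracoccus methyltransferase and the four sites are stated to be unprotected. Four sites also suffice for enzymes that need two to cut efficiently.

A ratio near one could still mislead if the production strain were more competent by just enough to cancel its restriction losses. However, effective restriction usually costs orders of magnitude, and the comparator is a sequenced derivative of the same strain. A large, almost exactly compensating difference across six independent batches per strain is implausible. Saturating DNA could compress a modest difference, but is unlikely to turn a strong barrier into tight equality. The no-DNA controls address background resistance, while the mcrA and mrr-hsdRMS-mcrBC mutations remove the host restriction systems that might complicate the comparison.

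The locus might also be poorly expressed in E. coli, or its methyltransferase might protect incoming DNA before the endonuclease cuts. Either would undermine a claim that the enzyme is inactive, or that the plasmid would enter Paracoccus freely. Neither undermines the proposed conclusion, which concerns only this plasmid in the actual production strain. Delayed restriction is also unlikely, because an established plasmid is protected by the same methylation that protects the chromosome.

A ratio tightly around one would therefore leave little risk of a meaningful restriction barrier being missed. The protocol can proceed as drafted and, given that result, the sites need not be recoded.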